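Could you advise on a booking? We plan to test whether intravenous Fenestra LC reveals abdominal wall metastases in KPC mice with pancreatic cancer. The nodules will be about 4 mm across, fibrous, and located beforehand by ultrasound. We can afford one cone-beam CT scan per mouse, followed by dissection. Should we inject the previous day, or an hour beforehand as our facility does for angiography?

One of your options borrows its timing from a target that lights up almost at once. Under such a deadline, whatever responds gradually gets recorded as unresponsive. Pharmacologists meet this with carboplatin: sensitive and resistant cancer cells can look alike after three days, probably because the doomed ones have yet to die.

Your nodules could similarly resemble their surroundings at one hour and stand out later. With only the early scan, you might wrongly report that the agent cannot reveal them.

I would inject the previous day. Although Fenestra LC is made for liver, it builds up in the dense, poorly perfused primary tumours of these mice. They are mottled at 24 hours, locally as bright as liver, and retain contrast at six days. This rests on few animals and is unexplained, so metastases need their own check.

Start with the supplier's dose and scan at 24 hours, looking for uneven brightness at the ultrasound positions. At dissection, scan the nodules alongside primary tumour, liver and kidney to see whether they really took it up.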